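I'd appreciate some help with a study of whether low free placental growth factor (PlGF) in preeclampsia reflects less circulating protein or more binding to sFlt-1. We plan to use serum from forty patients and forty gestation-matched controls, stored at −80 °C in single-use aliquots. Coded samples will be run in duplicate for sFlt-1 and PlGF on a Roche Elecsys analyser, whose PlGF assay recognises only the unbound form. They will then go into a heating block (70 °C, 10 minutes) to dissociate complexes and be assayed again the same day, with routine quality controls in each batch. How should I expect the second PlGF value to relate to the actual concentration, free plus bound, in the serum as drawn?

PlGF enters the tube partly free and partly bound to sFlt-1. Both forms are soluble and should largely stay in the serum during clotting, and storage at −80 °C with a single thaw should cost little. The first assay reads the free fraction. For the second to read the total, PlGF must survive heating, remain unbound and stay in the liquid that the analyser samples.

Heat could unfold PlGF so that the antibodies miss it. However, PlGF is a compact, disulfide-linked dimer with a cystine knot, a fold that tolerates heat well. Ten minutes at 70 °C is unlikely to destroy much, and a modest proportional loss would affect both groups similarly.

Released PlGF could also be recaptured as the sample cools. That would require much of the sFlt-1 to remain functional, but this large, multidomain protein is more heat-labile and is unlikely to refold once it has denatured and aggregated in serum. Release should therefore be effectively irreversible. A collapse in the repeat sFlt-1 reading would support this.

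Finally, some PlGF could be left behind in aggregated serum protein. Serum can become cloudy or thicken at this temperature, but a small, still-folded protein should mostly remain in the liquid phase. Capped tubes and a spin before analysis deal with evaporation and particles. Since unheated quality controls do not test these steps, a heated serum pool spiked with PlGF would put a number on recovery.

The second value should be a good approximation of total PlGF, free plus bound, in the serum as drawn, perhaps slightly low. It should generally exceed the first value, with the largest proportional rise in patients with high sFlt-1. Similar heated values in the two groups would point to greater binding as the cause of low free PlGF, while a remaining deficit would indicate less circulating protein.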